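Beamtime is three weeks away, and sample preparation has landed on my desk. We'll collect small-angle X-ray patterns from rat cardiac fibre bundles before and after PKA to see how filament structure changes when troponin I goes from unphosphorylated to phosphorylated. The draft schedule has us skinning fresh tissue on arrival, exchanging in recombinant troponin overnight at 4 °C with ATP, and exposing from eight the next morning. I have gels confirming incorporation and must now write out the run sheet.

A before-and-after pattern can only reveal the phosphorylation that was still left to happen, and fresh muscle exchanged with ATP may already hold about one phosphate per troponin I. Part sits on residual native protein, and the rest probably comes from retained kinases acting on the new troponin overnight. Using X-rays instead of a force transducer changes none of that.

So I need lambda phosphatase at the beamline, directly before the first exposure. Using it the evening before would let the kinases undo its work, and inhibitors wouldn't clear existing phosphate. I'll allow about two hours per bundle and stagger the starts.

1. I'll mount each bundle once its exchange is complete.
2. I'll flush out ATP three times with rigor buffer made from 25 mM imidazole, 153 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT.
3. I'll flush three more times with a batch containing 1 mM MnCl₂ and lacking EGTA, so the enzyme's manganese stays available.
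4. I'll add the phosphatase to that solution at 3,000 units/mL and wait an hour at room temperature.
5. After three relaxing-solution soaks of ten minutes apiece, I'll set sarcomere length and take the reference pattern right away.
6. I'll then add PKA and expose again, pairing the patterns within each bundle. Control bundles will wait equally long without kinase.

Nobody has identified the overnight kinase, and the evidence is slim, so I'll rehearse at home with Phos-tag blots of fresh, exchanged, treated and time-control bundles, alongside standards for each troponin species. The band ratio (1P + 2 × 2P)/(0P + 1P + 2P) should fall under 0.1 after treatment. If exchanged bundles exceed the fresh value multiplied by the unexchanged fraction, that points to phosphorylation overnight.

Myosin-binding protein C, troponin T and the regulatory light chain will be dephosphorylated as well, so I can't assign every changed reflection to troponin I.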